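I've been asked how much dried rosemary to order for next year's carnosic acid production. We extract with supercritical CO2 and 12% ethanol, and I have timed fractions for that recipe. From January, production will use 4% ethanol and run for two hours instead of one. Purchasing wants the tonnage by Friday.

Tonnage depends on yield at 4%, which my fractions can't supply. Less ethanol may lower the plateau, making the second hour nearly useless, or extraction may continue and almost catch up. Reports are mixed, so I must check our leaf.

I'll collect fractions under both recipes for at least two hours, plot cumulative yield per gram against solvent per gram (F), and fit Y = A(1 − exp(−kF)), giving each recipe its own plateau A and rate k. The order is our production target divided by the 4% curve's two-hour yield.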